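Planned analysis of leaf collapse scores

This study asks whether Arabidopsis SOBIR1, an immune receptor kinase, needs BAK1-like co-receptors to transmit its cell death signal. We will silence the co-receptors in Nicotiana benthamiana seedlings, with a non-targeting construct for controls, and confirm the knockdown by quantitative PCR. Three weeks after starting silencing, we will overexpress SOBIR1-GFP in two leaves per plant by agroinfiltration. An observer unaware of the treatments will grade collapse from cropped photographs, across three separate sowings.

Lower scores will not by themselves count as evidence of failed signalling. Silencing these co-receptors in N. benthamiana reduces the amount of overexpressed SOBIR1 along with the cell death, and the share of the weaker response that is due to receptor loss is unsettled. Receptor abundance will therefore be analysed first.

**Abundance.** Both groups will receive Agrobacterium carrying SOBIR1-GFP and the expression booster P19, each at an OD600 of 1, plus an unrelated GFP-tagged membrane protein of a different size. At about 40 hours, we will immunoprecipitate from equal total protein and blot both fusions, since crude extracts can show no SOBIR1 band.

**Decision rule.** If SOBIR1 is level or higher in silenced plants, the scores will be interpreted normally. If only SOBIR1 declines, we will report selective loss and measure its transcripts before any claim about stability. If both fusions decline, we will suspect generally poor expression. Either decline moves the signalling question to the following experiment.

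**Interference in unsilenced plants.**

1. We will pair SOBIR1-GFP with each of four partners: kinase-dead BAK1 D416N, signalling-impaired BAK1 C408Y, wild-type BAK1 and a neutral construct. All BAK1 proteins will be untagged Arabidopsis versions. The OD600 will be 0.5 per construct and 1 for P19.
2. At two days, we will immunoprecipitate SOBIR1 and divide its Pro-Q Diamond phosphoprotein signal by its Sypro Ruby total protein signal. The ratio without added BAK1 will define 100%.
3. We will compare SOBIR1 abundance between treatments. For any mismatch, our first attempt at correction will be an adjusted inoculum.
4. We will grade collapse on unharvested leaves at three days.

**Reporting.** Direct phosphorylation by BAK1 lies outside this design. If both variants give less collapse and a lower ratio than wild-type BAK1 at comparable receptor levels, we will report support for a signalling role.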